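How can an accurate measurement give the wrong amount?

A microbiologist measures glucose disappearing from a Burkholderia culture and calls it uptake. Yet the bacteria turn much of it into gluconate, which remains in the medium, invisible to the glucose assay. Early on, true uptake may be near zero.

A chemist measures the metal in peptide aggregates by X-ray scattering and calls it bound. The figure can be far too high, probably because the aggregates also collect salt. Each has named a whole after one of its parts.

**Exercise**

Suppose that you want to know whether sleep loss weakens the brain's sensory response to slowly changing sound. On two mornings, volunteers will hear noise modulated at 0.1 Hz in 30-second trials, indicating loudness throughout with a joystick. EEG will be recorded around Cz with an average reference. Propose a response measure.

**Solution**

The recording contains two processes with the same period. Gathering everything at that period and its harmonics will overstate either one, especially the weaker.

A harmonic sum corresponds to all the lost glucose or all the metal. Hearing is the wanted share, and rating resembles gluconate formation or the presumed salt. Sleepy tracking could therefore be mistaken for weakened sensation.

The analogies cannot locate the surplus. It is a particular fact of slow stimulation that rating can add harmonics while largely sparing the fundamental, which is therefore the measure to use.

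First remove repeating transients. Smooth each trial, s0, with a 0.5-second moving mean to obtain s1. Apply a 2-second median filter and then a Gaussian (1-second full width at half maximum) to obtain s2. Analyse s0 − s1 + s2, scoring mean log power at 0.1 Hz against its two neighbouring bins. Add a harmonic only if it persists in runs without rating, and estimate it there. Sound may leave no consistent fundamental, so report no reliable response unless scores exceed zero and phase coherence exceeds chance.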